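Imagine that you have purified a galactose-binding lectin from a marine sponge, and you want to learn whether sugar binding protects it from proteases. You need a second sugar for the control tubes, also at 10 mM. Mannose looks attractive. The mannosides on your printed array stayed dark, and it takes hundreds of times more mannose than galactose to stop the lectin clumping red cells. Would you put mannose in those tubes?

You cannot tell yet. Printed sugars are usually attached by the anomeric carbon, so they cannot enter a pocket that buries that end. Inhibition tells you only about the sites gripping the red cells. A separate pocket for free mannose escapes both tests, and it could bind just as tightly as the galactose site does. We do not know how often lectins have such pockets, so you measure.

Use isothermal titration calorimetry on galactose, mannose and a few alternative controls. Load about 50 micromolar protein, and make twenty injections of two microlitres each, with 20 to 50 millimolar sugar in matched buffer. Subtract the heats from injecting sugar into buffer. Adjust concentrations until the final sugar concentration is several times Kd. If a trace is flat, repeat it at another temperature, because binding sometimes produces almost no heat.

When fitting, calculate c, which is the number of sites times the protein concentration, divided by Kd. Below about one, the data cannot reliably count the sites. Fix that number at several sensible values and make sure Kd hardly moves.

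Now divide each sugar's IC50 by that of galactose, and do likewise for Kd. Ratios within a few fold of each other are consistent with shared sites. A far larger IC50 ratio points to separate ones. To check, solve the structure of the complex, or titrate again with saturating galactose in both cell and syringe. An independent site should keep binding.

Then comes the deciding calculation. Occupancy is sugar concentration divided by the sum of that concentration and Kd. At your highest working concentration, 10 millimolar, a Kd of 2 millimolar fills over four fifths of the sites. Even 40 millimolar fills a fifth. Pick the sugar that leaves them essentially vacant.

Finally, watch your claims. Binding free mannose would not make it the sponge's natural ligand. And if you skip the measurement, you may describe the array and inhibition results, but the affinity for free mannose remains unknown.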